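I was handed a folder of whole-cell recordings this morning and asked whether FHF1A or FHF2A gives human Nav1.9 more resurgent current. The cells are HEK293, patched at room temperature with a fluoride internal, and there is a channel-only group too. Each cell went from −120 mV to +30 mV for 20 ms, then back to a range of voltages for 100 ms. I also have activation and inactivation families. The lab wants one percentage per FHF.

A quick peak search over all 100 ms could give even the channel-only cells a resurgent current, and could rank the FHFs by the wrong thing. Nav1.9 has an inward current that creeps up over tens of milliseconds and persists without any FHF. Its voltage dependence suggests window current, though that is an inference. What I want crests about 2 ms after the step down and then fades.

Could I zero each sweep on its last few milliseconds? No, because most of that current arrives after the hump, so I would be removing real signal.

I'll lay normalized FHF traces over the channel-only traces and choose one interval for everybody, after the control tails have mostly gone and before the slow rise. Opening it at 4 ms costs roughly a fifth of the peak at −70 mV, so I'll open sooner if the tails allow. My percentage is 100 times the largest leak-subtracted inward current in that interval, divided by the transient peak near −30 mV. The late current gets its own column.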